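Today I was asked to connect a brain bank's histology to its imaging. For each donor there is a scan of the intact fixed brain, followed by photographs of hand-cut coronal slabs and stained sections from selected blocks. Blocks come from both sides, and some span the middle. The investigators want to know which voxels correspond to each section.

The photographs are my bridge, so their placement matters most. Can I treat a cut face as one gently bent surface? Only if both sides and the midline line up. Hemispheres seem to shear front to back as the fissure gapes or closes, leaving neighboring medial gyri at different MRI depths.

I will therefore mask each hemisphere in 3D and run the fit twice, scoring agreement with modality independent neighborhood descriptors. Each run goes through rigid, affine and sparse in-plane stages, and ends with about 32 control points moving in all three directions at once. That ending is essential, because no flat warp retrieves anatomy from another level. My depth bounds must accommodate 6.5 mm or so.

Blocks spanning the middle need a seamless map, which I get from T = wT_left + (1 − w)T_right, easing w from one on the left to zero on the right. The evidence for this is visual, so I will reserve landmarks to test it.

Sections come from below the photographed face, so I will finally refine each linearly against MRI within about 2 mm of depth.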